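When you use inhibitors to find the pathway behind a change in cell shape, drugs aimed at the same kinase can disagree. In mature mouse IDG-SW3 osteocyte-like cells, the PI3K inhibitor LY294002 blocks elongation induced by parathyroid hormone, but the more selective wortmannin does not. The broad PKC inhibitor Go6983 also blocks it, but the narrower PKC-zeta pseudosubstrate does not. With the usual single inhibitor per kinase, your pathway would depend on which drugs you picked, and follow-up work could chase the wrong target.

One possible explanation is that LY294002 and Go6983 share an off-target, the L-type calcium channel. At high doses, the channel blockers nifedipine and diltiazem also prevent elongation in these cells. Alternatively, both kinases could be required, with wortmannin decaying during the assay and the pseudosubstrate missing the relevant PKC isoform.

Expect the disagreement in this system. With other cells, stimuli or readouts, add a second inhibitor anyway, since it costs only a few wells. One inhibitor is normally enough when it demonstrably suppresses its kinase throughout the assay and leaves the response intact, or when you only need to know whether that drug stops the response.

Before starting, list each drug's off-targets at your working concentration and look for overlap. One way to probe L-type channels is to apply 250 µM nifedipine and 100 µM diltiazem separately. Before blaming the channel for a kinase inhibitor's effect, measure whether that inhibitor reduces calcium entry and whether channel knockdown prevents the response. Even if both happen, the kinase could still act upstream of the channel. Score shape and gene expression separately, because in IDG-SW3 cells the channel blockers stop elongation while the hormone still lowers Dmp1 and Sost.

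For PI3K, one way to pair inhibitors is to titrate LY294002 up to 25 µM beside wortmannin up to 1 µM. Replenish the wortmannin and check phospho-Akt early and late. If phospho-Akt persists or returns, fix the dosing first. If both drugs suppress it and block the response, PI3K is supported. If both suppress it but only LY294002 blocks the response, suspect an off-target. For PKC, choose a second inhibitor that covers the same isoforms.

Pair each inhibitor with a chemically unrelated one from the first experiment, confirm that both suppress the kinase throughout the assay, and call the kinase required only when both block the response.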